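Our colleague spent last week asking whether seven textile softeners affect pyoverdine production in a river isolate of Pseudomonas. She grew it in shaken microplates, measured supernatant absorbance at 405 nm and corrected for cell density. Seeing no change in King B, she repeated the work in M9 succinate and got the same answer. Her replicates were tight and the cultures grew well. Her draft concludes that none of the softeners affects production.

The draft supports that conclusion for microplates only. Switching media left the vessel unchanged, and poorly aerated wells may suppress control output enough to disguise even strong inhibition. How often this happens is unknown. She should retest all seven in 50 mL flasks holding 5 mL, shaken at 180 rpm, at the highest screened doses that spare growth. Matched plates should run alongside, with separate solvent controls and biological triplicates. She should then compare treated-to-control ratios of density-corrected pigment. Her conclusion stands for these conditions if both formats' confidence intervals exclude meaningful change.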